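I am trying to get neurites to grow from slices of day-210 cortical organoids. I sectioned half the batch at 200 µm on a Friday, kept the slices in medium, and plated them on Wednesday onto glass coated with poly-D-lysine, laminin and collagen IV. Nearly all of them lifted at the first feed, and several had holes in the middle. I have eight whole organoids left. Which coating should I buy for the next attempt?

Keep your coating for now. The likelier culprit is the gap from Friday to Wednesday, since slices can lose their ability to adhere after a few days in suspension. A new product would leave that gap in place.

The holes are normal at this age. They mark where necrotic tissue fell away, and the remaining rings can grow well, so do not cut earlier to prevent them.

For the next attempt, leave 0.1 mg/mL poly-D-lysine on the glass overnight, then rinse and dry it. Do everything below in one day.

1. Coat with equal volumes of 50 µg/mL laminin and 100 µg/mL collagen IV for an hour at 37°C, then rinse with saline.
2. Section your smallest organoids in 3% low-melt agarose under ice-cold buffered saline.
3. **Limit recovery in the incubator to 1–3 hours.**
4. Plate slices with sound rims and add medium slowly.

Feed after two days, expect processes by about four, and stain to distinguish neurites from glia. Reliable attachment rates are not available, so confirm the diagnosis by plating a few sister slices five days late on identical glass.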